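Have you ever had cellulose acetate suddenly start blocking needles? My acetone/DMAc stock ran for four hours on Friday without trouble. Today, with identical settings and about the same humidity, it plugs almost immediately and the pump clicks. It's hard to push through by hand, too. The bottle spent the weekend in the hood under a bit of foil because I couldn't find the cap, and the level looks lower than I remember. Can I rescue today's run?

Yes, you can probably rescue it. Almost certainly acetone escaped under the foil, which explains both the lower level and the hard pushing. The stock is now too concentrated, but the cellulose acetate itself should be unharmed. Stop the pump, because that clicking means it is stalling and the pressure could pop the needle off.

Replace the loss with acetone alone, since very little DMAc will have evaporated. If you know what Friday's leftover weighed or where the level stood, top up to that. Otherwise, weigh out a portion and add acetone in steps of about 5% of its mass, mixing between additions until it flows as it did on Friday, then scale up for the rest. Stir or roll it tightly capped for 30 to 60 minutes, until it is clear and free of streaks, and let the bubbles rise. Lift out any dried skin first, as fragments dissolve slowly and block needles.

Reload with a fresh syringe, needle and any tubing, and push some through by hand with the voltage off. If it is still uniformly stiff, it needs more acetone. If it flows and then catches, there are gel particles, so mix longer or pass it through a fine stainless steel mesh. Then spin for five minutes at Friday's settings and check a sample under the microscope. New beads suggest you have overdiluted, while thicker fibers or ribbons suggest it is still too concentrated. If it flows freely but slowly crusts at the tip, wipe it periodically with the supply off and discharged.

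I'd also start a fresh batch now, since it takes a few hours to dissolve. Use that if the lumps persist or if today's mat must be directly comparable with Friday's, because the rescued concentration will be approximate. Store it under a proper PTFE lined cap and write the total weight on the bottle, so that next time you can replace exactly what was lost.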